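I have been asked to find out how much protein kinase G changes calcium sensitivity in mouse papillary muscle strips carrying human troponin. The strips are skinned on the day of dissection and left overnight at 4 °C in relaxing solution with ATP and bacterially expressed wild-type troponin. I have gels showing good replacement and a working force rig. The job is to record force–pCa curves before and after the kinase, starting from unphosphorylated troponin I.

My starting point needs thought. The protein goes in without phosphate, but it spends all night with ATP and fresh tissue. Kinases that survive skinning probably act on it even in the cold, without added cAMP. Troponin I could be near 1 mol Pi/mol by morning, and since a single phosphate can lower calcium sensitivity, part of my response would already be spent.

Inhibitors would leave the phosphate on the remaining native protein. Stripping it beforehand would give it all night to return. I therefore need to dephosphorylate last.

1. I will finish the exchange and mount the strip.
2. I will remove ATP with three washes in rigor buffer (in mM: 25 imidazole, 153 potassium propionate, 1.5 MgCl₂, 10 EGTA, 1 DTT).
3. I will wash three more times with EGTA omitted and 1 mM MnCl₂ added, because the enzyme needs free manganese.
4. In that buffer, I will apply lambda phosphatase at 3,000 units/mL for one hour at room temperature.
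5. After three ten-minute washes in relaxing solution, I will set sarcomere length and record the baseline straight away, then add kinase and repeat the curve.

The evidence is limited and comes from rat, so I need my own Phos-tag Westerns of fresh, exchanged and treated strips, plus a time-matched control without kinase. I will include mouse and human standards. From the band intensities, (1P + 2 × 2P)/(0P + 1P + 2P) gives mol Pi/mol, and I want less than 0.1 after treatment. If exchanged strips exceed (1 − f) × P, with f the independently measured exchange fraction and P the fresh level, that points to overnight kinase activity.

Each strip will be compared with its own dephosphorylated baseline. Myosin-binding protein C, troponin T and the regulatory light chain also lose phosphate, so I cannot assign the whole response to troponin I.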